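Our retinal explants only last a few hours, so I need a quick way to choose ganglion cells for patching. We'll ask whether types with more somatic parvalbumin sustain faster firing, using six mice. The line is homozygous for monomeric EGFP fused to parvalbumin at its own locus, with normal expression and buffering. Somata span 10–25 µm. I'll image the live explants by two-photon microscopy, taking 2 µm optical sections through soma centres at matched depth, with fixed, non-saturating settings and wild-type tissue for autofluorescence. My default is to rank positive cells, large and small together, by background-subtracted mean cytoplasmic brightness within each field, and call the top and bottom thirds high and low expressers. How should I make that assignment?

The ranking is valid if fluorescence tracks parvalbumin, if mean brightness measures the relevant quantity regardless of cell size, and if the cells are optically comparable.

The first condition follows from the line. EGFP is fused to parvalbumin at both endogenous alleles, so each molecule carries one tag, and expression and buffering are stated to be normal. The relevant quantity is concentration, because calcium buffering depends on binding sites per unit volume.

The second condition deserves the closest examination, since soma size varies with ganglion cell type and could itself correlate with firing. If light were collected through the whole cell, a 25 µm soma could appear about 2.5 times as bright as a 10 µm soma at equal concentration. Here, however, a 2 µm section through the centre lies well within even the smallest soma. Each cytoplasmic pixel samples the same volume in large and small cells, so mean brightness is already proportional to concentration. Dividing by diameter would introduce a bias towards small cells, while summing intensity would favour large ones. The larger nuclear share of small cells does not dilute a measurement restricted to cytoplasm, and submicron lateral resolution allows that cytoplasm to be sampled.

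The third condition is addressed by matched depth and fixed, non-saturating settings, with wild-type tissue establishing the autofluorescence floor. Ranking within a field also cancels differences in overall brightness between fields, explants and mice. Fields may contain different mixtures of types, so the labels are relative, but each field's high group still exceeds its low group, and omitting the middle third limits swaps caused by noise. Imaging precedes patching, so washout through the pipette cannot affect the assignment.

The default therefore stands. Rank positive cells, large and small together, by background-subtracted mean cytoplasmic brightness within each field, and take the top and bottom thirds as high and low expressers, with no correction for size.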